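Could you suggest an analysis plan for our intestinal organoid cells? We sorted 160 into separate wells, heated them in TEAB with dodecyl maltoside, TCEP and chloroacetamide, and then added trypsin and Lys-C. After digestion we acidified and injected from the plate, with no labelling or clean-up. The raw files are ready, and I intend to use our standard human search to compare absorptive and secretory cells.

A rushed analysis that assumed free cysteines, just because this is a one-well digest, would miss your cysteine peptides. Unalkylated digests are the ones that call for DTT in the mix, quick acidification and an unmodified-cysteine search, although success varies by lab and needs a local check. Your TCEP and chloroacetamide have already reduced and capped the thiols. Run the standard search with carbamidomethylation fixed, confirm during routine quality control that cysteine peptides appear, and go on to compare the cell types. Your preparation can stay as it is.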